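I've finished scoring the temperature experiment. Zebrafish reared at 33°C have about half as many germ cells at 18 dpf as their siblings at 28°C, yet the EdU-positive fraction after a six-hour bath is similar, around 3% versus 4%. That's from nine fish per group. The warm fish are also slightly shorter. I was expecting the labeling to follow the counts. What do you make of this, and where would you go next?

The two results are compatible. Counts reflect everything that happened up to 18 dpf, while EdU samples only the last six hours. My best guess is that the warm fish lost germ cells or missed some expansion earlier, as heat is known to deplete germ cells and masculinize zebrafish.

I wouldn't conclude that proliferation is unchanged, though. Three versus four percent could be a real 25% reduction, but probably rests on very few labeled cells per fish. Temperature can also alter S-phase length and EdU uptake. And at about 8 to 13 dpf, EdU baths can miss dividing germ cells even when the soma labels well. That varies between labs and may not extend to 18 dpf, so check for underlabeling as below.

I would go on in this order:

- Plot germ cell number against body length using your existing data. If both groups fall on one line, general growth delay may explain much of the gap.
- Rescore your images for gonia, cysts and meiotic oocytes. Oocytes inflate the denominator without labeling, so having more at 28°C could hide a difference among the gonia.
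- Count germ cells at the start of heating and at about 10, 14 and 18 dpf, with 12 to 15 fish per group across replicate tanks. A decline means loss, while a plateau suggests reduced expansion.
- Add cleaved caspase-3 and phospho-histone H3 where the curves separate and about two days earlier. For the latter, use tyramide amplification and include nuclei stained throughout, as a relative index between groups. If control germ cells are multiplying and often positive but barely take EdU at the same age, suspect poor labeling.

Raise some siblings to adulthood as well, since a male bias would fit early germ cell depletion.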